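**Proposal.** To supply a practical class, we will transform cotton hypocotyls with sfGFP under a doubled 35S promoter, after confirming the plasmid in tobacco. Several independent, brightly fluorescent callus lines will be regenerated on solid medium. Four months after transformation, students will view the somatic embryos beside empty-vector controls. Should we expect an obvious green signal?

**Review.** Material will be chosen as callus and displayed after differentiation, which can disappoint when a reporter is known to work only at the earlier stage. In cotton, G3GFP is bright in callus but turns pale in embryos, for reasons still unknown, so students could mistake its transformants for controls.

This proposal, however, uses sfGFP. Like Clover, it is already known to remain strong in cotton somatic embryos at this age and with this promoter. Weak 35S activity in early zygotic embryos is no reason to expect otherwise. The necessary validation after differentiation therefore exists. Expect clearly green embryos, and prepare the class material as proposed.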